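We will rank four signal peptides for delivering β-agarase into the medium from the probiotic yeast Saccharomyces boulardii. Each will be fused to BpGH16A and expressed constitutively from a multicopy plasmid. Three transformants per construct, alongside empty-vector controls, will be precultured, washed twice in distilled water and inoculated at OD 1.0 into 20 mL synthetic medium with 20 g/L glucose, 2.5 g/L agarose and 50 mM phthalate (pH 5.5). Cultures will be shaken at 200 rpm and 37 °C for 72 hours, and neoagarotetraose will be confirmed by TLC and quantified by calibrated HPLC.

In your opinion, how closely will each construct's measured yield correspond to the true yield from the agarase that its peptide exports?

I'm using a product in the broth as a reporter of secretion, an approach that works well in ordinary baker's yeast. It relies on cells staying intact, the substrate staying outside, and the host neither making nor consuming the product. Does S. boulardii meet those conditions? It is essentially a strain of S. cerevisiae, has a sturdy wall and grows well at 37 °C. Agarose cannot enter it, and it has no pathway for using agarose or neoagarotetraose.

My first worry would be lysis, since released intracellular agarase would look just like exported enzyme, and empty-vector cells could not reveal it. However, water washes don't burst walled yeast, and 72 hours at a buffered pH of 5.5 is mild treatment. As a rough estimate, I'd expect a few percent of cells to lyse, mostly late, when their enzyme has the least time to act. To rival secretion, they would need to hold a very large store of folded, active enzyme. That could matter for a peptide that exports almost nothing, but it is unlikely to reorder useful secretors.

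I also wonder about the substrate running out. There is only 2.5 g/L of agarose, so two good secretors could both approach the ceiling by 72 hours. Their yields would still be real, but a tie would not mean that they export equal amounts of enzyme. Samples at 24 and 48 hours would separate them.

I therefore expect each measured yield to correspond closely to the true yield from exported agarase, with at most a small upward contribution from lysis. I'd run the comparison as planned and read it as a ranking of neoagarotetraose production, using the earlier samples if the leaders converge.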